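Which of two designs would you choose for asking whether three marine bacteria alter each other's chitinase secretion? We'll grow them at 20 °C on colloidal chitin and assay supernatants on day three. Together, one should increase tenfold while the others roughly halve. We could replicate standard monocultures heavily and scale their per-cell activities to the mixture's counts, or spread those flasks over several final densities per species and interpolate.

The designs differ in whether one population size can stand for all others. A single point, however precise, cannot reveal that production bends towards a ceiling. When it does, a line from the origin through that point runs too high beyond it and too low before it.

Your expanding species could therefore be assigned up to ten times its real contribution, suggesting suppression, while the others could be assigned as little as half of theirs, suggesting stimulation. Secreted amylase bends this way in some soil bacteria. I can't say that your chitinases do, but only the second design would tell you.

Use the density series, for the two declining species as well. Span each one's solo and mixed counts with starting chitin and harvest day unchanged, and compare saturating and proportional fits. Also blend monoculture supernatants and check that their rates add after allowing for dilution, since chitinases can act synergistically, which would rule out either calculation. If they add, sum the three curves at the mixture's counts, and compare the observed rate with both that expectation and the simple total of the monoculture rates.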